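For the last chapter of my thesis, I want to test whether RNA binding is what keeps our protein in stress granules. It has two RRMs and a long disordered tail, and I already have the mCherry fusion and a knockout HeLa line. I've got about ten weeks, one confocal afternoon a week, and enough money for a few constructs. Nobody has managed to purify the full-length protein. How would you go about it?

I would make RNA-binding point mutants, express them in your knockout line, and measure both granule enrichment and FRAP. Enrichment tells you whether the protein accumulates there, and FRAP how readily it leaves. Neither needs purified protein.

Make four constructs: RRM1 mutated, RRM2 mutated, both mutated, and a tail deletion. In each RRM, change two conserved RNA-contacting aromatics in RNP1 and RNP2 to leucine or alanine, using published mutations if available, or an alignment and AlphaFold model. Point mutations are less disruptive than removing whole RRMs.

Allow three weeks for cloning, and use those confocal afternoons to establish the assay with wild type. Induce granules with 0.5 mM sodium arsenite for 45 to 60 minutes, and stain for G3BP1 so you can outline them even when a mutant stays out. Measure the granule-to-cytoplasm mCherry ratio in about 30 cells per construct, at similar low expression. Check early that the knockout still forms granules, and that the mutants reach the cytoplasm.

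Spend weeks four to seven on three independent repeats. Fixed samples can wait in the fridge, so give live FRAP priority, comparing wild type with the most informative mutant that still enters granules. Aim for 10 to 15 similarly sized granules each per session, at 37°C, following recovery for about two minutes. Meanwhile, confirm loss of binding, even for published mutations, by UV crosslinking, oligo(dT) capture and an mCherry blot, with a no-UV control. If that fails, the isolated RRMs will probably purify well enough for a gel shift. If your protein has known granule partners, check that the mutants still co-immunoprecipitate them as well as wild type does in RNase-treated lysate, since losing a protein contact could also speed recovery. That leaves three weeks for slippage and writing.

Lower enrichment and faster recovery, with protein contacts intact, would support retention by RNA binding. If the double mutant loses binding but stays put, while the tail deletion drops out, tail interactions are the better explanation. Disordered tails can also bind RNA, particularly if they contain RGG repeats, so include that deletion in the capture assay.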